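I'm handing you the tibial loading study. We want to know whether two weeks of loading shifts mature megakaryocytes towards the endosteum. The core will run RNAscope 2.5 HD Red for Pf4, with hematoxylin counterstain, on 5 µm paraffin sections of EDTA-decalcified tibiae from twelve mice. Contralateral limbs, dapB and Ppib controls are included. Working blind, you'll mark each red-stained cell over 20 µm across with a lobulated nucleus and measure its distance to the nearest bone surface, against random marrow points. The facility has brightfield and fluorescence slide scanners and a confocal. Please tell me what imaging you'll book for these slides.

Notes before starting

I need three things in each image: red cytoplasm, nuclear shape and the bone edge, across enough marrow to place random points fairly. The Fast Red product is visible in transmitted light and also fluoresces, so all three instruments could detect it. Fluorescence might help with a scarce transcript, but Pf4 is abundant in megakaryocytes and I am not counting dots. Hematoxylin and bone outlines read best in brightfield, and optical sectioning adds little at 5 µm.

What might be red without being a megakaryocyte? Platelets carry Pf4 RNA, and some macrophages express it, but neither should pass both the size and lobulated nucleus criteria. The Red kit uses alkaline phosphatase, which gives me pause because osteoblasts have their own, exactly at the endosteum, and loading could increase it. Still, paraffin processing and heated retrieval should destroy most of that activity, dapB would reveal any remainder, and a strip of osteoblasts looks nothing like my target. Osteoclasts are large enough, but have separate nuclei and should lack strong Pf4 staining.

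Could I miss real cells instead? Heavy chromogen might crowd some nuclei, although these are huge and the signal is mostly cytoplasmic, so lobes should remain readable at high magnification. EDTA preserves RNA reasonably well, Ppib will flag poor sections, and moderate degradation would hardly erase such a plentiful message.

Then there is the distance itself. Marrow can shrink away from bone in paraffin, and the nearest surface may lie outside the section. Both limitations also affect the random points and contralateral limbs, and no other microscope would repair them on these slides. Brightfield at least shows any gaps plainly.

I'll book the brightfield slide scanner, whole sections at 40×, with the same settings for loaded limbs, contralateral limbs and controls. That gives me cell identity and bone geometry together in one file per slide for blind scoring. I'm very sure it is sufficient, and I see no reason to reserve either fluorescence instrument.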